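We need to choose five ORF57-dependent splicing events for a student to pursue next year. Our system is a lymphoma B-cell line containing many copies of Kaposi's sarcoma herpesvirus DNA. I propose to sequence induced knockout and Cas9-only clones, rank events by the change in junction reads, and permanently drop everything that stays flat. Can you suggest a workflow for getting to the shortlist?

Put the parental line into the same induction before ranking anything. Cas9-only clones of BCBL-1 express much less ORF57 than their parent despite supporting lytic replication, so your ranking could reflect the loss of only a small amount.

Compare ORF57 with a parental lysate titration, alongside an induction marker. Rank by change in percent spliced-in, 100 × inclusion/(inclusion + exclusion), since junction reads also rise with expression. Check your favourite flat candidates and several known targets by RT-PCR in all three cultures.

If the clones clearly differ, keep the event, even with a low control.

If the control is low and the parent alone differs from the knockout, hold the event as a dosage candidate. Try graded rescue up to parental expression, and if splicing follows, rerank against a control near that level.

If the control matches the parent, or all three splice alike, try acute parental depletion to look for compensation. A shift puts the event back in contention.

Spend those follow-ups only on events that could change your five, and file the other flat ones as unresolved.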